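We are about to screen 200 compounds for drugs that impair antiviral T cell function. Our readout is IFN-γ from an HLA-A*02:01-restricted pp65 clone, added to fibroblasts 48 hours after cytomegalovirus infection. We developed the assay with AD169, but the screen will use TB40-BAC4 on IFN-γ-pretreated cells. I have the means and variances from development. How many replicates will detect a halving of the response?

Normally you would discount the AD169 mean and calculate power, but there may be no response to halve. AD169's heavy pp65 load probably masks suppression by US11. TB40-BAC4 retains that immunoevasin, and recognition starting at 48 hours can vanish despite pretreatment and absent US2, US3 and US6.

Reports conflict, so first compare undiluted supernatants from infected and uninfected wells, with peptide-loaded positive controls. Change timing, multiplicity and effectors one at a time, including engineered T cells present throughout infection, which can respond. Calculate replicates from whichever condition reliably exceeds background.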